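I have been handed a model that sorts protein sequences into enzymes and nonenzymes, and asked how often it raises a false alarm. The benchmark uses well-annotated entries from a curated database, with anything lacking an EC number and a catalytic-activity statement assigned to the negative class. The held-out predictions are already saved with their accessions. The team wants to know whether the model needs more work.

I should grade every negative by its remaining annotations before interpreting any error rate. Two empty fields do not establish that a protein cannot catalyze anything.

The apparent rate is (1 − c)f + cs, where c is the enzyme fraction among negatives, s is the fraction of those flagged, and f is the true rate. Even a few percent of hidden enzymes could double a small rate. I cannot use test recall for s, because similar training mislabels may suppress detection.

Without viewing predictions, I'll gather current names, families, EC numbers, reactions, Gene Ontology terms, qualifiers and cautions. After screening for inhibitors, pseudoenzymes and noncatalytic subunits, I'll assign enzyme (explicit catalytic annotation), likely enzyme (name, family or tentative evidence), nonenzyme (recognized noncatalytic role, no catalytic evidence) or uncertain.

Then I'll compare counts, mean probabilities and flagged fractions across grades. Enrichment in the enzyme grades would implicate the labels, while flagged nonenzymes probably implicate the model. The team gets the overall positive-call rate alongside the supported-nonenzyme rate, calculated with and without uncertain proteins.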